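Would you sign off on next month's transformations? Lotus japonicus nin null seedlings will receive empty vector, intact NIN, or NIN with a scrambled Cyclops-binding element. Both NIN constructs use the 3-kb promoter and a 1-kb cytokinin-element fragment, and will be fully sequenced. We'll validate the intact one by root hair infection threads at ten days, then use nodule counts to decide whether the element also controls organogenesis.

You would be validating a cut-down construct on one task and relying on it for another. Success at the first can conceal near failure at the second, where any further loss then looks decisive. Probably the removed sequence lends support that some tasks need more than others.

Your 1-kb fragment restores threads in most root systems, but infected nodules in under half. Scrambling the element will eliminate nodules, so you would wrongly declare it essential for organogenesis.

Change the enhancer before you transform. Use about 5 kb, comprising the 472-bp core, 2.4 kb of upstream DNA and 2.2 kb downstream, which lets nodules form despite the mutation. Validate threads and nodules separately, and use fluorescent rhizobia and sections to distinguish infected nodules from empty ones.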